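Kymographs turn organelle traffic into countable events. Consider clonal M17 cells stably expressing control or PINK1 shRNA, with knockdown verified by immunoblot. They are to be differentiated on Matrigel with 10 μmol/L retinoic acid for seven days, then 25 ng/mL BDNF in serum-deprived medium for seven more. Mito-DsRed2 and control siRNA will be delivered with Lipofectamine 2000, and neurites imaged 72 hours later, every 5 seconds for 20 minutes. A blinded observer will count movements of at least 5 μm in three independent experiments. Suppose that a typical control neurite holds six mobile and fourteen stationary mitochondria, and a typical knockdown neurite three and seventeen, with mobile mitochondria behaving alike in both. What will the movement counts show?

The knockdown neurites will show about half as many movements as the controls. Each mobile mitochondrion contributes, on average, the same number of runs of at least 5 μm during the 20 minutes, so three mobile mitochondria yield half the events of six.

Counts could also fall if PINK1 knockdown impaired differentiation and left shorter neurites with fewer mitochondria to score. That would require a lower total per neurite, however, and both groups hold twenty. The difference lies in the mobile fraction, which drops from 30% to 15%. The halved count therefore reflects reduced mitochondrial transport, with fewer mitochondria moving while those that do move travel normally.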